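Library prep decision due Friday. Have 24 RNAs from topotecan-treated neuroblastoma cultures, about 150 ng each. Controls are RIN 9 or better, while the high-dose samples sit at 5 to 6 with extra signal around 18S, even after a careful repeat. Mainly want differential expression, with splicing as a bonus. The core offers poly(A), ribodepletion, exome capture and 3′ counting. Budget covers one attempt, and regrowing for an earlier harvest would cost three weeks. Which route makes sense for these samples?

Go with stranded ribodepletion for all 24. It tolerates RIN 5 to 6, works at your input and preserves coverage across transcripts for splicing. I wouldn't regrow, because reproducible damage confined to the high dose most likely reflects rRNA cleavage in dying cells, which typically spreads diffuse fragments on either side of 18S.

Before Friday, run a mycoplasma PCR on the cultures, or RT-qPCR on a few nanograms of the RNA, especially if the extra signal forms a few sharp peaks, which can reflect infection as well as apoptosis. Bacterial 16S also runs just below 18S, and mammalian depletion probes won't remove it efficiently. A positive result would justify regrowing from clean stock, since the biology would be compromised too. Also get DV200 from your existing traces. Above 50% is comfortable, and yours will probably exceed that.

Ask for the same input throughout, around 100 ng of DNase-treated RNA measured by fluorescence, and confirm that the core's kit supports it. Tiled probes with RNase H digestion cope well with fragmented rRNA. Prepare everything in one batch with randomised positions, and aim for 40 to 50 million read pairs per sample at 2 × 100 bases, or 80 million or more if splicing becomes a priority. A shallow run first, if offered, will reveal residual rRNA before you spend the rest.

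Exome capture is the better choice if DV200 is near or below 30%, though it costs more and restricts you to targeted regions. Choose 3′ counting if money is tight and you can give up splicing. Avoid poly(A) selection, because any 3′ bias would track dose and resemble a treatment effect.

In the analysis, count exonic reads and check gene body coverage. Don't automatically adjust for RIN, since it is confounded with dose and you could remove real effects. Topotecan also suppresses long genes, so a length trend need not be an artefact. Expect the high dose to carry a strong cell death signature, and spend the three weeks on an earlier harvest only if the initial drug response is your central question.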